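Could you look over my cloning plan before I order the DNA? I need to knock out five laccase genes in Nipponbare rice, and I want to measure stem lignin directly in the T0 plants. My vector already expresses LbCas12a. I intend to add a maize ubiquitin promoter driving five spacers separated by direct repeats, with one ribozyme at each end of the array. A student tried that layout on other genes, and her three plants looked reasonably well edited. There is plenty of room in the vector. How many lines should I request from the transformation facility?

Change the guide cassette before choosing a number. It seems reasonable to let Cas12a process the array, but in stable rice your layout can leave most lines with intact alleles despite its strong promoter. Three promising plants only rule out gross failure.

1. Give every crRNA its own hammerhead ribozyme upstream and HDV ribozyme downstream. Join the five units in tandem by Golden Gate assembly. This is your most important change.
2. Keep separate strong Pol II promoters for the nuclease and guides. Near-complete biallelic editing depends on combining the dedicated cassette with individual ribozymes, for reasons that remain unclear. Avoid driving the whole guide transcript from one U6 promoter.
3. If space later becomes limiting, put the nuclease and an array ending in an extra direct repeat on one transcript, and accept fewer complete knockouts.
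4. Check the advantage yourself. It rests on few guide sets in rice callus grown at 32 °C, and findings elsewhere are mixed. Compare your layout with the new one using identical spacers and at least 30 independent lines each.
5. Classify each site in each plant as wild type, monoallelic, biallelic or chimeric. Confirm restriction assays by amplicon sequencing. Rank the constructs by f, the observed fraction of lines biallelic at all five sites.
6. Request at least ln(0.05)/ln(1-f) lines, rounded up, for a 95% chance of one fully biallelic plant. If f were 0.1, you would need 29, whereas an f of 0.7 would require three. Order more to replicate your lignin measurements.

Expect lower rates if you later target many more laccases. If one site lags in the new construct, try another spacer before rearranging the units, because a weak guide is a likelier cause than distance from the promoter.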